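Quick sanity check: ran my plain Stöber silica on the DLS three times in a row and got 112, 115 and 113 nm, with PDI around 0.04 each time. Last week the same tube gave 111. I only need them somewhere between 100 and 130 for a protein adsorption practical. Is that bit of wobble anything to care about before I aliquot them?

No, go ahead and aliquot them. A spread of 3 nm is normal DLS repeatability, last week's 111 nm agrees with it, and a PDI of 0.04 indicates a narrow distribution comfortably within your range.

Mix the tube well first so that every aliquot has the same concentration, and store them in the fridge. Avoid freezing, which can aggregate silica permanently.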